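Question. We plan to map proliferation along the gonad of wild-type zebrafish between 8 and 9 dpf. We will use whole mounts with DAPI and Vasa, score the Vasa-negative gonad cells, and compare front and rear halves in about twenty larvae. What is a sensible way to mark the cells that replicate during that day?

Best answer. The obvious method, EdU immersion, relies on cells incorporating a tracer as well as replicating, and an extra dependency can conceal activity. The enzyme AirID, for example, tags other proteins yet fails a self-tagging test, perhaps for want of exposed sites.

That trouble requires the scored cells to fail the added step. Larval germ cells can, apparently, remaining blank while multiplying among labelled neighbours. Results are mixed, so people studying them should check with counts and phospho-histone H3.

Your Vasa-negative cells, however, are the soma, which labels well at this age. Immerse the larvae in 200 µM EdU for 24 hours from 8 dpf, fix, and perform the standard click reaction. Expect roughly two thirds to label overall, and calculate the percentage for each half.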